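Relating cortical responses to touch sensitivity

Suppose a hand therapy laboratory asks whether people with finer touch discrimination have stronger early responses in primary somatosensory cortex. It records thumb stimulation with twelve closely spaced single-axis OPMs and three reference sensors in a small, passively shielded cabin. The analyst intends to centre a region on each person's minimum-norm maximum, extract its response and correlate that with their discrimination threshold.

The cabin lacks active nulling, so interference surviving reference regression could misplace every region and undermine the correlation. Provisionally follow regression with first-order homogeneous field correction: multiply data and lead fields by I − N pinv(N), with the n unit sensor orientations as rows of N, and invert at rank n − 3. Sensor amplitudes may halve while detectability improves. Because systems differ, compare |peak mean − baseline mean| / baseline standard deviation with and without correction. Adopt it if this improves across participants and maxima lie near the central sulcus. Only then define regions and correlate.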